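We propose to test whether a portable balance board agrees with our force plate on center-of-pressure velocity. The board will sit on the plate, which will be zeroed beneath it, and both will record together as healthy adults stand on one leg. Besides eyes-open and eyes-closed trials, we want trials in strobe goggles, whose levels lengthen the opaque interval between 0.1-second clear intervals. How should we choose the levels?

The board's weight is no concern, since zeroing removes it. More interesting is the level selector, which alters two things at once. Such a control can rank conditions wrongly if its two effects compete. Higher levels hide more but flicker more slowly, which may help explain why healthy sway levels off by about 50% occlusion, and why people with unstable ankles may even sway more at the faster setting.

That misleads only when a conclusion relies on the level to say how hard a trial was. Yours relies on two recordings of the same trial. Whatever sway the goggles provoke, both instruments receive it, and a plateau cannot make them agree or disagree.

Choose any two convenient levels. Plot the difference between instruments against their mean, and report bias and limits of agreement, allowing for repeated trials within participants.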